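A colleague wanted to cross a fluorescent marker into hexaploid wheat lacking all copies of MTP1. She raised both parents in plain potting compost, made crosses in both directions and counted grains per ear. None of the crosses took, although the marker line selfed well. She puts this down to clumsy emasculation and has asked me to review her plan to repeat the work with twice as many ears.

Grain counts in these knockouts depend on zinc supply, and ordinary compost holds enough to sterilise both sexes. Their stem nodes no longer keep surplus zinc from the flowers, so extra crosses will not help in either direction. Even soil with half the zinc gives no selfed seed.

She should start again with seedlings, wash every trace of compost from their roots and plant them in equal volumes of sand and perlite beside wild-type siblings. Three times weekly until maturity, they need feed containing only 0.005 µM ZnSO₄. The other ingredients are 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES at pH 5.8.

Before using knockout pollen, she should check that iodine turns it black. Support for this treatment comes from few plants of one cultivar, so she should also leave some ears to self and confirm that they fill.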